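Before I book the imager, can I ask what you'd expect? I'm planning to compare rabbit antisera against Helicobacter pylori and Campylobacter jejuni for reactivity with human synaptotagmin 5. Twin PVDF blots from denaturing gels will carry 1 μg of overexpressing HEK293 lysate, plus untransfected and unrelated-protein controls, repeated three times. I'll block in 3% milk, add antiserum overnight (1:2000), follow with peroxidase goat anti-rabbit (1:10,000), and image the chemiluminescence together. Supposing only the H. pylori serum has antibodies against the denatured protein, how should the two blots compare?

On a denaturing blot, synaptotagmin 5 is largely unfolded, so antibodies mostly see linear epitopes. The peroxidase secondary then produces light wherever rabbit antibody has stayed bound. With overexpressed protein, 1 μg of lysate should generally provide enough target for chemiluminescence.

Could the secondary bind the overexpressed protein by itself and mimic cross-reactivity? There's little reason for goat anti-rabbit to recognise a human synaptotagmin, especially at 1:10,000 in milk. Besides, both blots get the same lysate and secondary and are imaged together, so any such band would appear on both. It couldn't create a band unique to the H. pylori serum.

So I'd expect the H. pylori blot to show a band in the synaptotagmin 5 lane at roughly 45–50 kDa, or higher if there's a sizeable tag. That band should be absent, or much weaker, in the untransfected and unrelated-protein lanes. The C. jejuni blot should have no corresponding band above background at the same exposure, and the difference should hold across your three repeats.

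Either whole antiserum may also pick up a few HEK293 proteins, and those patterns needn't match between sera, but you'll recognise them because they run across the control lanes too. Go ahead and book the imager, and take a short series of exposures so you have an unsaturated image of the pair.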